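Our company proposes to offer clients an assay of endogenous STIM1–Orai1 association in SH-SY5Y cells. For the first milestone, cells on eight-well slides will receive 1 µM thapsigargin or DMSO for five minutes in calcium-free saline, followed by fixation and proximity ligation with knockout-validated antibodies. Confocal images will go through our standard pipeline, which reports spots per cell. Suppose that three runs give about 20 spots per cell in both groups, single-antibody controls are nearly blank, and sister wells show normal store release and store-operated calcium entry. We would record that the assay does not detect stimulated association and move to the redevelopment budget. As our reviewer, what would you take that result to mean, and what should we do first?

Start with what the controls establish. Normal store release and calcium entry in sister wells show that the thapsigargin works and that STIM1 can activate channels in these cells. Five minutes is normally enough, and association does not need external calcium, so failed stimulation is unlikely. Knockout validation and nearly blank single-antibody controls argue against stray antibody or probe binding, although resting proteins can still lie close enough to give some signal.

Next, think about what a spot is. Each successful ligation grows into a ball of DNA whose image is roughly half a micrometre to a micrometre wide. Counting works when these balls lie apart. After store depletion, however, STIM1 and Orai1 crowd into junctions between the endoplasmic reticulum and plasma membrane that are typically only a few hundred nanometres across. Several products at one junction, or at neighbouring junctions in a small SH-SY5Y cell, could be counted as one object.

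Twenty spots could therefore mean twenty single products in a resting cell and twenty clusters in a stimulated one. Repeating the run three times would simply repeat that error. Merged products should be brighter and somewhat larger, so the total fluorescence in spots per cell could rise while the count stays flat. Results differ between labs, however, with some seeing larger spots and others more of them. Your images already hold that information, provided the detector was not saturated.

The assay might also truly be failing, perhaps because clustering hides an antibody's binding site or limits amplification. That would leave total signal flat too, and would justify redevelopment. The count alone cannot separate these explanations.

I would read the result as unchanged spot number, with stimulated association still unresolved. Merging is a real risk, though I cannot say that it has happened. Before recording failure or spending the redevelopment budget, reanalyse the existing images for background-subtracted total spot fluorescence per cell, comparing treatments within each run. Use only unsaturated images taken with matching settings.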